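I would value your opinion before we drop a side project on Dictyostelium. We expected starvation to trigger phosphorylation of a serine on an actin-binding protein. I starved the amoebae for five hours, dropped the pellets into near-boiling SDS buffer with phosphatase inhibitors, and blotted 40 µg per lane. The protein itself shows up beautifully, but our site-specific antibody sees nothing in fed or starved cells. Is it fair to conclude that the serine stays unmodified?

That conclusion is premature, because hot SDS lysis can leave a protein readily detectable yet silence its phospho band, inhibitors included. Starve a fresh culture and divide it. Treat half your usual way. Disrupt the remainder with glass beads in ice-cold Triton buffer plus phosphatase and protease inhibitors, and load it without heating. Probe adjacent, equally loaded lanes for phosphorylated and total protein before attempting enrichment.

A phosphatase-sensitive band unique to the bead sample means your preparation caused the negative. The precedent is slender and comes from yeast, so let this comparison decide.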